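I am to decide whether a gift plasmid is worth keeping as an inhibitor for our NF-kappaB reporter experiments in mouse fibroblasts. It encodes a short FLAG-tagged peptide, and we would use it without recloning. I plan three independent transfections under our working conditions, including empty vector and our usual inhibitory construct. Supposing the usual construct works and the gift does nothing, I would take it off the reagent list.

The usual approach is to test the tagged peptide and believe the negative, which goes wrong when that result is used to declare a corresponding stop allele null. Such an allele can retain full activity, so it needs its own assay beside a matched allele that makes nothing.

But I have no stop allele to judge. We would use this very plasmid, tag included, under the conditions I am testing. Even an active untagged version would not make this reagent work. I'll run the transfections as planned and drop the plasmid if it doesn't inhibit.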